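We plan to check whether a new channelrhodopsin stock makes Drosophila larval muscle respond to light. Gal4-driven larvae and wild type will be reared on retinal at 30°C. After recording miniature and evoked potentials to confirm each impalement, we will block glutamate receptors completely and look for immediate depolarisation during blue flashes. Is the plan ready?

The control lacks the driver as well as the transgene, and such comparisons can assign a delivery system's effects to its cargo. At 30°C, muscle Gal4 alone can reduce quantal size by 35–40% and raise quantal content by half, so differences in the opening recordings could easily be misattributed.

Those recordings only confirm the impalement, however. The answer comes after synaptic transmission is blocked, when neither the size nor the number of quanta can produce a depolarisation timed to a flash.

Run the plan as written. Give both groups identical flashes, compare each fibre's voltage in light and darkness, and accept the stock if its muscles depolarise reproducibly while wild-type muscles do not.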